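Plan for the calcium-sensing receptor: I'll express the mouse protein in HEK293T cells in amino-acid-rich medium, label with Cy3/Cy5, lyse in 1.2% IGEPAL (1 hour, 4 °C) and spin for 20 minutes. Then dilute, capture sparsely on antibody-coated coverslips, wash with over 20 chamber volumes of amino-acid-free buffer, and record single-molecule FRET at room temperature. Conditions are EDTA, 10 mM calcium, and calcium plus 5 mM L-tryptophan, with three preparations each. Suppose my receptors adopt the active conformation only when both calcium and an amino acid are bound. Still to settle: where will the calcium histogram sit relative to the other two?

The calcium-only condition is informative only if the amino acid site is empty. Receptors start out bathed in amino acids, and ligand retained in the closed binding cleft would let calcium alone appear to activate them. Concentrated preparations of this receptor can carry bound tryptophan-like ligands, so the possibility deserves weighing.

Here, however, ligand would have to survive 80 minutes of lysis and centrifugation, followed by dilution, capture and washing. The lysate may keep the site partly occupied, but the wash removes that supply. Amino acids act at roughly tens of micromolar to millimolar concentrations, suggesting release within seconds or less. Even a thousandfold slowing would generally allow substantial loss during handling, and the cleft opens readily when calcium is low. Sparsely captured receptors carry far too little ligand to sustain rebinding. Substantial carryover is therefore unlikely, provided high calcium is added only after washing.

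Under the stated assumption, the calcium histogram should sit on or very near the EDTA histogram, in the inactive position, with only calcium plus tryptophan shifting to the active state. A small electrostatic shift with 10 mM calcium would not amount to activation. If an active population does appear, a longer EDTA wash before restoring calcium would test for retained ligand.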